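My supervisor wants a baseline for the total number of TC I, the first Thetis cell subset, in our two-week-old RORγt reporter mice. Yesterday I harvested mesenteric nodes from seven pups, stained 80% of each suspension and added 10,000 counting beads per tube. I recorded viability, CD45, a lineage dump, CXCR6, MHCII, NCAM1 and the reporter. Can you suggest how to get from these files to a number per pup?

The customary route starts with RORγt+ cells, but TC I express RORγt so faintly that you would find only about half of yours. Even RORγt fate mapping misses most of the remainder.

Instead, gate live CD45+ singlets that are dump-negative, CXCR6− and MHCII-high, then count every NCAM1+ event, with or without reporter fluorescence. Your number per pup is those events × (10,000 ÷ beads acquired) ÷ 0.8.

Inspect the reporter only afterwards, and record both fractions beside the total. If virtually all the cells are positive, check for a RORγt gate left higher in your hierarchy.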